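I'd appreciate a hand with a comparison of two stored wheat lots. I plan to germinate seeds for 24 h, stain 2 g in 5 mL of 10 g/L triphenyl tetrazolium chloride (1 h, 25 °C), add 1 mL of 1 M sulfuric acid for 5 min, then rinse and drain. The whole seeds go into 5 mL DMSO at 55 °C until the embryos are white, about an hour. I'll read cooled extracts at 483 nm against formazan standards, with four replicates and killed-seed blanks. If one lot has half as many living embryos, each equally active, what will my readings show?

I'll start with what makes the colour. Dehydrogenases in living tissue reduce tetrazolium to red, water-insoluble formazan, and in wheat that happens mainly in the embryo. The acid stops the reaction, and DMSO dissolves the product. With similar seed numbers in each 2 g portion, half as many equally active embryos should make half as much formazan.

I do wonder whether an hour at 55 °C could destroy some of it. Triphenyl formazan is reasonably stable under such mild heating, though, and is more troubled by strong light. Rinsing also removes most of the acid beforehand. Even if both extracts lost a tenth of their colour, their ratio would be unchanged. To distort the comparison, one lot would have to lose a substantially larger fraction than the other, and I see no reason for that with matched handling. The whitening of the embryos also gives me a direct sign that the pigment has been extracted.

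Next I wonder whether the stronger lot could run out of reagent or exceed the reading range. There is 50 mg of tetrazolium in each tube for roughly 50 seeds, far more than their embryos should reduce in an hour, so depletion is unlikely. A deep red extract could exceed the top standard, but that would be obvious, and dilution in DMSO would fix it.

So I expect the poorer lot to give about half the blank-corrected absorbance at 483 nm, and half the formazan per gram. If the better lot read 0.80 above its killed-seed blank, for example, the poorer would read about 0.40. The raw readings will be slightly closer in ratio because both include background colour. I would run the method as planned, keeping extracts out of bright light, and read that halving as half the living embryo activity.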